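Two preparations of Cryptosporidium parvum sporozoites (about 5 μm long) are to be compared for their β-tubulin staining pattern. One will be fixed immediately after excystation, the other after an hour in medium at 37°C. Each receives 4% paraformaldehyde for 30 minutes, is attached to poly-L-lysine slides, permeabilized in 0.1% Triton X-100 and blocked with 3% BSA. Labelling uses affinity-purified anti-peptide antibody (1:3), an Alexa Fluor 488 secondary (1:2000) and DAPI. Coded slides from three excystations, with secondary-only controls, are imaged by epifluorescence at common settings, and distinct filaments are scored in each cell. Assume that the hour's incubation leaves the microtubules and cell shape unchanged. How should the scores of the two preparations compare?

The two preparations should give about the same filament scores, differing only by ordinary variation between cells, slides and excystations.

The microtubules and cell shape are unchanged, and both samples receive the same fixation, permeabilization, labelling and imaging, so they should present the same pattern to the observer. Coding the slides keeps expectations out of the scoring, and the secondary-only controls show how much fluorescence is background.

In a cell this small, glare from a bright filament could hide a faint neighbour, and microtubules closer than roughly 0.25 μm will merge into one line. To create a difference between the groups, however, that loss would have to be greater in one of them. With the same structures in cells of the same shape, viewed at the same settings, faint filaments will be missed equally often in both. The score may therefore be lower than the true number of microtubules without biasing the comparison.

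Across the three excystations, expect overlapping distributions of filaments per cell, with no consistent shift after the hour at 37°C.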